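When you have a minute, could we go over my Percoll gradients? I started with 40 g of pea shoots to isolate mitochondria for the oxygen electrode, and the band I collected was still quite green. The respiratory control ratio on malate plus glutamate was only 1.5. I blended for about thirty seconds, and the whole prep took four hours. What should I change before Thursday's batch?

I'd cut the blending first, since thirty seconds damages mitochondria and shreds chloroplasts into fragments that contaminate the band. Try three 2 to 3 second bursts in 200 ml of ice-cold buffer with BSA, PVP and fresh cysteine, or use a mortar.

Clear chloroplasts at 1,500 g for five minutes, pellet at 17,000 g for fifteen, and resuspend with a paintbrush. Split across two 28% Percoll, 0 to 4.4% PVP gradients (40,000 g, 40 minutes, brake off). Collect only the pale lower band and wash twice. Aim for under three hours.

Assay with 0.1% defatted BSA, NAD and thiamine pyrophosphate, hoping for a ratio around 3. Test the crude pellet too: poor coupling there implicates grinding or the assay, while a later decline suggests delay or inadequate washing.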